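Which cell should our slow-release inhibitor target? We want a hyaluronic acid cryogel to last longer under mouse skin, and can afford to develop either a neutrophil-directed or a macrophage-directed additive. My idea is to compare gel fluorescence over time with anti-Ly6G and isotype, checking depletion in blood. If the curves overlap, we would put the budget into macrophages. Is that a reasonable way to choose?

Count neutrophils in and around the gels first, in both groups, on day 1 and near the control half-life, using intracellular Ly6G. Depletion can leave about a sixth there despite nearly clear blood, so overlapping curves cannot select macrophages.

If some remain, test gp91phox-deficient mice and irradiation with marrow rescue. Both hold back degradation, but both also affect macrophages. To choose a target, the suggested next step is deleting gp91phox separately in neutrophils and in monocytes and macrophages. No change clears neither lineage. Fund the additive against one whose deletion slows breakdown.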